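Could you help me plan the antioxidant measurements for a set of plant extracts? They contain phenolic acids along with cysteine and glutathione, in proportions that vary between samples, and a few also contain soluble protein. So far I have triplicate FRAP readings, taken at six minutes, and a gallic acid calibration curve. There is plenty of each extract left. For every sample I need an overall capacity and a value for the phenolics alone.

Plan on two new measurements, because your present readings may represent neither quantity. Small thiols that hardly register in FRAP can strongly amplify phenols. Two moles of thiol per mole of phenol can roughly double the signal, and certain pairs approach fivefold. A correction of one or two recycled electrons per thiol tends to fall short, so remove this bias at the bench.

First, check additivity with standards resembling your extracts. At several ratios, read the phenol, the thiol and their mixture, holding each final concentration constant between tubes. Calculate 100 × (mixture − sum)/sum. Expect the worst relative errors where phenolics are scarce.

Second, measure overall capacity by CUPRAC, where these contributions add to within roughly 5%. To 2 mL of diluted extract, add 1 mL each of 10 mM copper(II) chloride, 7.5 mM ethanolic neocuproine and 1 M ammonium acetate. Wait 30 minutes and read at 450 nm.

Third, measure the phenolics in a separate aliquot by masking the thiols with mercury(II) acetate before adding FRAP reagent. Aim for about 2.5 moles per mole of thiol. Mercury is highly toxic, so arrange hazardous-waste collection beforehand.

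Fourth, wherever thiol content is unknown, find the dose by varying it until the reading levels off in a clear solution. Less than one equivalent leaves active thiol, while more than 2.5 clouds the tube. Either mistake pushes the result up.

Fifth, verify that the blank is unaffected by mercury and that a masked standard mixture agrees with its phenol alone to about 10%.

Handle the protein-containing extracts separately, since mercury cannot be relied on to restore additivity there. Use CUPRAC with pH 7 urea buffer in place of ammonium acetate to prevent precipitation. Expect deviations usually under 10%, though sometimes approaching 20%. How FRAP behaves with proteins in this procedure is untested.

All these sizes come from a handful of pure compounds. Check them by spiking a few of your own extracts with thiol.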